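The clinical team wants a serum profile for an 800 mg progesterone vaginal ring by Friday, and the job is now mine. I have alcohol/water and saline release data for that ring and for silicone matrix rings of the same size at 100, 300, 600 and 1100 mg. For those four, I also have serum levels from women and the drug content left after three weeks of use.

Which data deserve the most trust? The leftover contents do, because they tell me what left the rings inside the body. Alcohol keeps progesterone dissolving, whereas less than a milliliter of vaginal fluid may fill to its solubility limit. Scaling up from 600 mg could therefore invent exposure.

I'll plot milligrams lost against loading first. Coinciding saline curves would make me suspicious, and equal losses at 600 and 1100 mg would put 800 mg on a plateau. The 100 mg ring may simply be running out.

Then I'll describe each sink curve by a burst plus fast and slow exponential pools. Dividing just the two rate constants by (1 + γ), I'll match mean loss at day 21. That means four separate γ values, since one cannot flatten diverging curves. I'll interpolate to 800 mg and pass its slowed release into a population model fitted to serum and individual losses.

The method has little validation, especially for peaks. I'll hide the 600 mg data, refit, and see whether exposure and peak come within 10%.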